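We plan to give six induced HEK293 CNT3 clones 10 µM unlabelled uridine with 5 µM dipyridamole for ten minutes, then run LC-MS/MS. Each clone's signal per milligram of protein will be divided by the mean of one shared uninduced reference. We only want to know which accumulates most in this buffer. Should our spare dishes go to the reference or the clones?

Give your denominator a moment's thought, because you are measuring contents with an exit closed, and that can inflate them. Dipyridamole nearly quadruples uninduced uridine signals while only doubling induced ones, possibly by trapping uridine. When fold induction matters, 50 nM nitrobenzylthioinosine keeps uridine controls lower, and the inhibitor should be chosen from each substrate's measured ratios.

To mislead you, though, the raised control would have to change the order of your clones. You divide all six by the same positive number, so it cannot. Keep your buffer, spread the spare dishes evenly among the clones, and pick the highest mean, repeating any close contest.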